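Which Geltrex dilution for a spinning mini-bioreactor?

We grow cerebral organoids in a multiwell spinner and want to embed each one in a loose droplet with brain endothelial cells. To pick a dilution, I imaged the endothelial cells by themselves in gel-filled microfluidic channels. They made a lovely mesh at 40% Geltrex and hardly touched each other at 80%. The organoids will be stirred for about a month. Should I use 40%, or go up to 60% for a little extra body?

Best answer: Begin with 80%. Your channels show whether cells can connect inside gel, but in the spinner the gel only has to carry them for a while. As it degrades and the organoid enlarges, the cells arrive at the tissue surface, link up there and grow inward. Denser gel delays that arrival, so an empty-looking channel does not rule it out.

The channel walls also hide fragility. Loose 60% droplets can give better branching, but they tear easily during collection and agitation, and 40% is softer still. Avoid going as high as 95%, where vessels become sparse and broken up.

For each day 8 organoid, combine 20 µL of Geltrex on ice with 50,000 cells in 5 µL of cold endothelial medium. Embed, set for 30 minutes at 37°C, and allow three static days before stirring, with 50 ng/mL VEGF in the medium.

This guidance comes from limited experience with shakers, so try 70%, 80% and 90% with organoids in your spinner at equal cell density. Count surviving droplets and stain for CD31. Go thinner only if networks are inadequate and the thinner droplets hold.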